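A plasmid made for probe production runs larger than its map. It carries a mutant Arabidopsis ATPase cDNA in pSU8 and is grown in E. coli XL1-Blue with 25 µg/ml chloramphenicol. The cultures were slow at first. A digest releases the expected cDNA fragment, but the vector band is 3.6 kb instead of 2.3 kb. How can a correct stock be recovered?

Most people would restreak on more chloramphenicol and resequence the cDNA. The higher dose is likely to favour the altered plasmid, and insert reads will miss the change. When an insert burdens the cell, even 25 µg/ml can select plasmids that have gained the host's IS10 just upstream of cat, probably because its outward-facing promoters boost resistance. The backbone gains 1.3 kb while the insert stays intact.

Amplify across the cat promoter and sequence the product. Look for IS10 about 50 bp before the start codon, flanked by a 9 bp duplication.

If it is there, restart from an unaffected clone or the original DNA, using about 10 µg/ml in all plates and broth. Check that this suppresses untransformed cells, and raise it only as far as needed. Keep passages few and consider a verified IS10-free host, since XL1-Blue carries Tn10.

Dose evidence is thin and may not extend to your cDNA, so size both fragments of each new prep using enzymes that do not cut IS10.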